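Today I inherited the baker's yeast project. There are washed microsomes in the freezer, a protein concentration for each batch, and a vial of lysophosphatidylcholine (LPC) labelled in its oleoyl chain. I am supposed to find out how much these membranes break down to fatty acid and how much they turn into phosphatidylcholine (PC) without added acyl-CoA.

How much LPC is already there? I cannot borrow safflower's figure of around 14 nmol/mg protein, so I will isolate the yeast LPC and quantify it by gas chromatography. My addition, A, will match that endogenous amount, E. Flooding the membranes could favour fatty acid and conceal PC formation. Support for that is slight and comes from seeds, so I will try half to five times E. I will check for labelled diacylglycerol too, counting it as probable transacylation product. For nanomoles, I must scale specific activity by A/(A + E).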